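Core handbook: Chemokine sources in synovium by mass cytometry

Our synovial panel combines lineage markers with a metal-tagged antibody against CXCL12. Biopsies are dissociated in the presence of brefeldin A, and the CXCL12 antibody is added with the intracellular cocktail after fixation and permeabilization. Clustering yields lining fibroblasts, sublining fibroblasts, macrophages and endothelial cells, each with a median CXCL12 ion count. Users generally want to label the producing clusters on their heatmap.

A metal tag gives the same signal wherever its antibody binds. Clusters coated with their neighbors' CXCL12 can thus appear to make it, and neither brefeldin A nor an isotype control reveals the difference.

1. Divide each digest after about four hours of total brefeldin A exposure. Add anti-CXCL12 to one half while it is intact and cold, and to the other after permeabilization. This distinguishes surface from total signal.
2. Put both halves through the same fixation and permeabilization, matching antibody, concentration and acquisition settings so that counts are comparable.
3. Subtract each half's own background from its cluster medians. Use untransformed counts, since arcsinh values distort subtraction.
4. Compare clusters on total minus surface, and record surface divided by total, because capture may differ between clusters.
5. Check transcripts in every candidate cluster, including endothelium, because internal protein can come from uptake. Label producers only where both measurements agree.

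This estimate is unvalidated and sensitive to fixation. Check it by masking surface epitopes with unlabeled antibody of the same clone before intracellular staining.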